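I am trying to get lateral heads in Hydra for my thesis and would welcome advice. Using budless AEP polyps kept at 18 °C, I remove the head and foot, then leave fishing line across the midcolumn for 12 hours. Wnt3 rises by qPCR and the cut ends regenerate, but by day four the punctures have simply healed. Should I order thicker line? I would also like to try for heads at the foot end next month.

Order Basel animals first, or 105 if those are easier to get. Both make ectopic oral structures under your conditions, while AEP typically makes none. Wnt induction occurs in all three and confirms only a wound response. Normal regeneration at the ends does not predict ectopic heads either.

Repeat your procedure with Basel and AEP side by side, using the same line and amputating just before impalement. Include intact impaled Basel as a negative control, and count ectopic tentacles per polyp at four days. If the trimmed Basel respond and AEP stays blank, background is the likely cause, and you should continue in Basel. If neither responds, review your handling. This check matters because the strain evidence is limited and the mechanism is unsettled.

Next month, use the responsive stock. Remove both ends, thread along the body axis for 12 hours, and then cut off the oral half. Skipping that last cut leaves few or no aboral heads, probably because the oral wound recovers its inhibitory activity first.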